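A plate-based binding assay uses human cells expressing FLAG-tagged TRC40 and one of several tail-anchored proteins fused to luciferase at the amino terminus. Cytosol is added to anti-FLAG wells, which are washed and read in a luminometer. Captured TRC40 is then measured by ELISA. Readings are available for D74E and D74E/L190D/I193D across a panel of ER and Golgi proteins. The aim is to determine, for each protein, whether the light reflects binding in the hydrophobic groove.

The usual calculation subtracts the aspartate mutant's signal from the D74E signal and calls the remainder groove binding. This assumes that the mutated groove binds nothing, which may be false for some clients.

Consider what produces the light. After subtracting empty-vector background, and at comparable client expression, luminescence is roughly proportional to captured bait multiplied by client bound per bait. Dividing by the ELISA signal gives

R = G + N,

where G is binding in the groove and N is binding elsewhere. If the substitutions leave N unchanged, then

R(D74E) − R(aspartate) = G(original) − G(aspartate).

This equals the original groove binding only when G(aspartate) is zero. That is a fair approximation for ordinary clients. However, the aspartates create a negative patch, and golgins with a central transmembrane histidine are retained or enriched. The difference can then be zero or negative even when G is large. Separating the possibilities requires a groove with the opposite charge.

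1. Mark central histidines in the panel's transmembrane segments as predicting retention. Pathway redundancy appears nowhere in the equation and should not guide the prediction.
2. Add D74E/L190K/I193K, and run it beside empty vector, wild type and both existing baits. Use ultracentrifuged cytosol without detergent or crosslinker.
3. Calculate Q = R(mutant)/R(D74E) for each mutant across replicates, keeping increases as well as decreases.
4. Read an aspartate Q well below one as support for ordinary groove binding.
5. If the aspartate Q is near or above one, examine the lysine Q. A clear drop suggests charge-sensitive groove binding. No drop suggests another mode, possibly chaperoning.
6. Confirm the assignments by blotting.

The electrostatic account is a hypothesis drawn from a few related golgins with overexpressed bait. Test it by replacing the histidine in the luciferase fusion and checking whether retention by the aspartate mutant disappears.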